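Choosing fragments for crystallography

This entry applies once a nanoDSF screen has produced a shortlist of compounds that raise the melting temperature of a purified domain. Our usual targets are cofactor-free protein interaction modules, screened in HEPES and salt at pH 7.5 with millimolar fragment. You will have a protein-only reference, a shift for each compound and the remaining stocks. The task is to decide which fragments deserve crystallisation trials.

A hasty ranking can credit a fragment for stabilisation caused by metal in its stock, or measure it against a reference already raised by stray metal on the protein.

1. Reserve untreated portions of everything, because only a paired comparison shows whether your screen is affected.
2. Equilibrate washed Chelex in assay buffer until the pH holds, because fresh resin is alkaline.
3. Gently mix protein, buffer and each fragment separately with about 50 mg of resin per mL for an hour. Treating only the protein lets fragments put metal back.
4. Remove the resin, use metal-free plastic, and recheck pH and concentrations, since changes in either can move Tm.
5. Melt both sets, with and without fragment, in triplicate at matched concentration, solvent content and ramp rate, so that differences can be judged against scatter.
6. Check clear drops with 1 mM EDTA, retreatment and add-back of one equivalent of the suspected metal. A matching Tm, no further fall and recovery, respectively, support metal removal.
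7. Choose fragments by Tm(treated, with fragment) − Tm(treated, alone), because a surviving shift supports metal-independent binding.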